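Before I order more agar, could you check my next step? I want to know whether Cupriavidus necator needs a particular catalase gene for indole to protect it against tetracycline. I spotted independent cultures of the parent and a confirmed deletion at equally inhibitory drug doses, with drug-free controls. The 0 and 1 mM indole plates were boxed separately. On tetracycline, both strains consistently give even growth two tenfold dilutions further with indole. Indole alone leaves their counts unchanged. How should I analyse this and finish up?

A rushed conclusion from this kind of assay can label a gene as required when its deletion has merely moved the protective indole concentration. That danger arises when a mutant shows no protection at the parent's dose, and it calls for testing lower and higher concentrations. Your deletion grows two dilutions further at the standard dose, so there is no missing response to explain. The comparison you have already made answers your question.

Convert the countable spots to viable counts. For each culture, divide the count on tetracycline by the drug-free count at the same indole level. Take log10 of the fraction at 1 mM and subtract log10 of the fraction without indole. Two tenfold dilutions correspond to a value of roughly 2. Plot the replicates for both strains, treating any empty spots as detection limits.

Then report that the deletion remains protected at 1 mM, so this catalase gene is not required under your conditions. Avoid claiming that the strains respond identically at every concentration, which you did not set out to test. You can write this up without an indole series or more agar.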